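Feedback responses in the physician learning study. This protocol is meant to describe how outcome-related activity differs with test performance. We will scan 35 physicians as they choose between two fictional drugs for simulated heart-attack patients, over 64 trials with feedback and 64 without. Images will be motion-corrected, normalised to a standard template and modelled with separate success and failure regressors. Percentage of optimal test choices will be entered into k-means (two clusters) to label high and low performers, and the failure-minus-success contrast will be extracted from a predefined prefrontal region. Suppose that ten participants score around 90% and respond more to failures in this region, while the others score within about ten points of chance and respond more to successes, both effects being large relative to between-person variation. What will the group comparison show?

I first wonder whether asking for two clusters manufactures the groups. It could if scores formed a continuum, but here ten people sit near 90% and 25 lie between roughly 40% and 60%. Any cutoff in that wide gap gives the same membership, and k-means should recover it. The labels also come from test choices and the region is predefined, so the imaging contrast does not select its own groups.

Next I ask what else differs between them. Subtracting success from failure removes activity common to both outcomes, and a person's overall signal strength could scale the contrast but would not reverse its sign. Outcome frequency does not necessarily cancel, though. Good learners probably meet fewer failures during training and find them more surprising. Fewer trials make their failure estimate noisier without systematically biasing it, and the stated effects are large relative to the variation. Surprise could contribute substantially to their response, but that would be one explanation of the difference the protocol aims to describe. It would only undermine a further claim that attending to failures causes better learning.

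I therefore expect a clear group difference, with a positive failure-minus-success contrast in the ten high performers and a negative one in the 25 low performers. The high-minus-low comparison will be large and positive, equivalent to a crossover interaction between group and outcome. I would report it as planned, as an association between test performance and the prefrontal response to feedback.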